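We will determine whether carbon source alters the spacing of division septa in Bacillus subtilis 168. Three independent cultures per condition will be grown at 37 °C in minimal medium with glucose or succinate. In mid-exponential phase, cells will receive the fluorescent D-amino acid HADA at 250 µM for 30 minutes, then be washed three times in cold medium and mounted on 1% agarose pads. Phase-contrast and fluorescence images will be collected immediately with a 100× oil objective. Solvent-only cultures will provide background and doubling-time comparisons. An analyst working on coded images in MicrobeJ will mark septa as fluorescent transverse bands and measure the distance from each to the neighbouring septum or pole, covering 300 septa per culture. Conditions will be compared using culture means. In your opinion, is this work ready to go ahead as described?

HADA labelling depends on the dye reaching the wall and being incorporated by the enzymes that build peptidoglycan, so I first check whether this organism suits it. Bacillus subtilis has no outer membrane to impede entry and incorporates these probes readily at division sites. Its carboxypeptidases can trim away some label, and wall turnover continues in live cells, but cold washes and immediate imaging limit the loss. The measurement also needs only the position of each band, so moderate differences in brightness should matter little.

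I next wonder whether 30 minutes is too long. That is a substantial fraction of a generation, and a different fraction on each carbon source, which would matter if the aim were to measure synthesis rates or identify only newly started septa. Here, broad labelling is useful because it outlines the cells as well as their cross walls. Septa viewed edge-on should still stand out against the sidewall. One completed before the pulse could be dimmer, but continued wall remodelling and the constriction visible in phase contrast make it unlikely that many boundaries would disappear.

Chaining is another possible trap, since automated analysis often assumes separate rods and strain 168 can form chains to an extent that varies with growth conditions. However, the analyst marks fluorescent bands and measures to the neighbouring septum or pole, so a chain will not simply be counted as one long cell. Slower growth on succinate may shorten the spacing, but that would be part of the carbon source effect being tested. Disturbance from the dye itself seems unlikely at this exposure, and the solvent-only doubling times provide a check, while the same cultures reveal background in the blue channel.

I am fairly confident that none of these risks is large enough to mislead the comparison. The organism suits the label, the measurement accommodates chains, and the conclusion sought matches what is measured. I would go ahead with the work as described.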